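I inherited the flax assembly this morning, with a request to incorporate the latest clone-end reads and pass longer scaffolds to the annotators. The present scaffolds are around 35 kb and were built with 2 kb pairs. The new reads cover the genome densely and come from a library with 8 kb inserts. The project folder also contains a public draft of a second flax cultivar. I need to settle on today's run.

The inserts are only about a quarter as long as my scaffolds. That ratio matters because pairs spanning four to six scaffolds, as BAC ends would here, pass over neighbors and can produce overlapping chains that exaggerate assembly length. In that case I would first borrow local order from the second cultivar. An 8 kb clone cannot clear a 35 kb scaffold, though, so these links should generally reach the next piece. I will run ordinary paired-end scaffolding, require two consistent pairs per join, and hand over the result.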